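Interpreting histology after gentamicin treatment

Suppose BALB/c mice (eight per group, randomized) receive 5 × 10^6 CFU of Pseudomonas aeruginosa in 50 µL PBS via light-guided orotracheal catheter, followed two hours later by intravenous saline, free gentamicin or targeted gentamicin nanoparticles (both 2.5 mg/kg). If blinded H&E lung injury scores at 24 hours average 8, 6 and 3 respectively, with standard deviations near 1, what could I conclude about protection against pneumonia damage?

You could conclude that both treatments reduced lung injury at 24 hours, and that the targeted nanoparticles protected substantially better than the same dose of free gentamicin.

Free drug lowered the score by 2 points relative to saline, while the nanoparticles lowered it by 5, a further 3 points. With eight mice per group and standard deviations near 1, each difference has a standard error of about 0.5 and a 95% interval of roughly ±1 point. All three comparisons should hold after correction for multiple testing, and randomization and blinding make allocation or scoring bias unlikely.

The catheter and 50 µL of fluid could cause some inflammation themselves, but this is normally slight beside the response to 5 × 10^6 CFU of Pseudomonas. Every group also underwent the same instillation before treatment, so it might contribute a little to each score but cannot explain the gaps between them. The results support better protection against acute pneumonia damage from the nanoparticle formulation when given two hours after infection.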